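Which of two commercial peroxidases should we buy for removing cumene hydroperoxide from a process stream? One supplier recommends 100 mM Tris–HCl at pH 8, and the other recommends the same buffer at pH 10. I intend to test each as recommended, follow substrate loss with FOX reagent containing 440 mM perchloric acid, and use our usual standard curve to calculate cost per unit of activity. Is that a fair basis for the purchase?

Cumene hydroperoxide gives about twice as much FOX signal in your pH 10 buffer as in your pH 8 buffer, despite all that acid. A common curve would make the pH 10 enzyme look roughly twice as good a bargain as it is, relative to its rival.

Check fresh, equal concentrations in both buffers, in triplicate and within the linear range, using one reagent batch and separate blanks. If they disagree, as expected, try calibrating in each reaction buffer. Convert each enzyme's readings with its own curve, and then compare costs.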